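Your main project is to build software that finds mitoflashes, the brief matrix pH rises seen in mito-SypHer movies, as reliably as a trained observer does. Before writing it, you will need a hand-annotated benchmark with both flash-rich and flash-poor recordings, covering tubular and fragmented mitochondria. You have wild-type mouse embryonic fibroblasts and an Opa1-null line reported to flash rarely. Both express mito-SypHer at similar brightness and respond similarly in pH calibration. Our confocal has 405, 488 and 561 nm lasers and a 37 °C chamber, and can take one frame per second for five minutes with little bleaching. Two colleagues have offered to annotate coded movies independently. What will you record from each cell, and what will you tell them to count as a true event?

The benchmark needs to label brief rises in matrix pH, while an observer watching the 488 nm channel sees only brightening. That can also come from a mitochondrion moving into focus, two organelles overlapping, or a tubule contracting. Opa1-null mitochondria are fragmented, and small fragments can easily drift through a confocal section, so false events could be concentrated in the line where real ones should be scarce.

Similar brightness and calibration make it unlikely that a weak sensor would hide flashes in the null cells. Bleaching is slight, and one frame per second should resolve events lasting several seconds. Movement remains the serious problem, and independent annotation cannot remove it because both colleagues would see the same convincing artifact.

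The sensor itself can separate the two. Alkalinization increases emission under 488 nm excitation while emission under 405 nm stays level or falls. Bringing more sensor into focus raises both. The 561 nm laser would allow a potential dye, but depolarization may occur without a pH rise (results on this differ between labs), so it would not define the event I want.

I will record each cell for five minutes at 37 °C, collecting one line-interleaved 405 and 488 nm image pair per second with identical settings for both lines. Annotators will receive both coded channels and their background-subtracted ratio. They should count an event when the ratio in a trackable mitochondrion or connected segment rises abruptly by more than three baseline standard deviations for at least three frames and then returns toward baseline, with 488 rising and 405 level or falling. Parallel brightening is rejected, and organelles lost from focus are marked unscorable. Each colleague will log position, onset and end before resolving disagreements. My one check will be a pilot confirming that the paired exposure gives usable 405 signal without a drifting ratio or climbing event rate. I am fairly confident this will yield trustworthy labels in both morphologies, though it will miss the faintest flashes.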